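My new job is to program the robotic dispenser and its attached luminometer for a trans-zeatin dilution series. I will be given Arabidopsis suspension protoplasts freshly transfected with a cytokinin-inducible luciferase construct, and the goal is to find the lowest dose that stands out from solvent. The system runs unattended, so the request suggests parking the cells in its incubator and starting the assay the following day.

The delay before dosing is the setting I most need to get right. By tomorrow, hormone-independent expression would have raised the background enough to bury much of the response, and low doses could look inactive although the cells sense them. Scaling to baseline would not rescue those wells. I will count from the final transfection wash, dispense luciferin at 6 hours, read for an hour, and deliver the dilution series and solvent at 7 hours. Since the best delay may vary between cultures, I will also check nearby times for separation relative to noise.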